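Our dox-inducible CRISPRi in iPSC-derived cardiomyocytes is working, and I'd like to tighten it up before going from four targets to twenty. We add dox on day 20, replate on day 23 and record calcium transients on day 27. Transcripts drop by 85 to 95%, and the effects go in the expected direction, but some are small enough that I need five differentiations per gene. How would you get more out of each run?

Your knockdown is already good, so I'd concentrate on keeping variation between differentiations out of the comparisons.

- Run many targets within each differentiation, with two non-targeting guides on every plate and each guide with and without dox. The dox-treated controls matter because dox can affect mitochondria.
- Use four to six wells per condition, randomize positions and skip the edges. Analyze with differentiation as a blocking factor, since extra wells aren't biological replicates.
- Pace at about 1 Hz, or just above the spontaneous rate, at 37°C. Beat rate and temperature both shift transient kinetics. Keep plating density and dye loading time fixed too.
- Freeze large batches that pass a purity threshold, such as 85% troponin T positive, so runs start from comparable cells.

Before scaling, check protein for your four current targets. Long-lived proteins in barely dividing cells can outlast a week of knockdown, so your small effects may grow with time. Compare the present schedule with recording around day 34, which also gives more recovery after replating. Starting dox earlier works too, but risks affecting maturation.

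Then screen all twenty with two guides each across three differentiations, carrying your strongest current target as a positive control, and reserve further runs for confirming hits.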